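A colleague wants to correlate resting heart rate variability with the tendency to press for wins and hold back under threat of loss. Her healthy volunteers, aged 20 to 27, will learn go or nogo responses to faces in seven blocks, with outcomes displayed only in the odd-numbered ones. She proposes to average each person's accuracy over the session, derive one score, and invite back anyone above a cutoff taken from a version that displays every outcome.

The invitation list is the weak point. In healthy young adults learning with face cues, this tendency, called Pavlovian bias, measures roughly 40% larger in blocks without feedback than in the feedback blocks between them. Her session average would therefore tend to put too many people over the borrowed cutoff.

She should calculate four accuracies per person and block and form (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) for each block type. All four accuracies belong on a plot, since improvement and deterioration can both lift the score.

The reason for the gap is unsettled, and early learning could contribute. Before any pooling, she should discard block 1 and compare block 4 with the mean of 3 and 5, and block 6 with the mean of 5 and 7. She should use both percentages and log odds, ln[(correct + 0.5)/(errors + 0.5)]. Only a gap that disappears with a tight confidence interval would justify trying to model early learning and pool later blocks.

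I recommend reporting the heart rate correlation for each block type and issuing invitations from the feedback score.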